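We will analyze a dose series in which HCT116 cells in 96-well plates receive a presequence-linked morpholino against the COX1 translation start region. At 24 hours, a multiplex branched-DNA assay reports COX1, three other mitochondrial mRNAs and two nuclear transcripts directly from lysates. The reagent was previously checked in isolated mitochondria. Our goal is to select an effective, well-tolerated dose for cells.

A steep, early decline confined to COX1 mRNA will not disqualify a dose. Cells can lose this transcript without morpholino cleavage, whereas isolated mitochondria retain it. We will normalize against nuclear and mitochondrial references separately, expecting no decline in added internal-site morpholino wells. We will choose the lowest dose that selectively suppresses new COX1 protein labeling under emetine.

Blocked translation may drive the decline, but ribosome inhibitor findings conflict between labs (down, up or unchanged) for unknown reasons. We will therefore test the response in these cells and for each future target.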